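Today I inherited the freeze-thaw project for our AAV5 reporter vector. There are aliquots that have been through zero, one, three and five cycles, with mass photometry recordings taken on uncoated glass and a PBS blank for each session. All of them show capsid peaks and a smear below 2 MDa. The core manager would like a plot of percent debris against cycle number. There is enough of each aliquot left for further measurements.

A quick plot could label intact vector as debris, and might even get the trend backward. With rAAV8, broad low-mass counts can mostly accompany capsids hopping on and off glass. Heating makes VP1/VP2-containing capsids stick, so damaged material can look cleaner. I don't know whether AAV5 or freezing does the same, so I need to check.

The PBS blanks have no capsids to make that background, and the zero-cycle aliquot may adhere differently from the rest. I won't subtract either.

I'll export the signed events, set matching positive and negative capsid windows, and calculate U = unbinding/(binding + unbinding) for each aliquot. Near 0.5 means reversible contact, and near zero means sticking. Then I'll plot the counts from 0 to 2 MDa and from −2 to 0 MDa against U. If both track it, I'll suspect background, though their difference won't be a reliable debris count.

Any genome-sized peak gets a nuclease test. The leftovers go for sedimentation velocity at 230 and 260 nm, and I'll report debris only if something sediments more slowly than capsids.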